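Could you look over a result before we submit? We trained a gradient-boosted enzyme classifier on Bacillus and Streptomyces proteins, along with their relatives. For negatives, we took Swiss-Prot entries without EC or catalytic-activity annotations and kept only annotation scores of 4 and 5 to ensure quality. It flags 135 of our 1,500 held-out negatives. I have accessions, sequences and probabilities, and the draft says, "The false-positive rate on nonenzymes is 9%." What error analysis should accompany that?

A Swiss-Prot entry can be extensively annotated, lack both of those fields and still describe an enzyme. The score reflects how much annotation exists, while catalysis may appear only in a name, family or Gene Ontology (GO) term. If just one negative in twenty were an enzyme and you flagged 60% of those, they would supply three of your nine percentage points. Your real share has to come from your own records, so I would proceed as follows.

1. Download the latest entries for all 1,500, since the 135 alone cannot show enrichment. Keep names, families, EC numbers, reactions, catalytic GO terms, qualifiers and cautions. Trace obsolete accessions by exact sequence matches to archived records.

2. Remove the probabilities from your working table and write rules in a fixed order. Put inhibitors, pseudoenzymes and noncatalytic subunits first, so that a subtilisin inhibitor is never mistaken for a protease.

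3. Give each protein one grade. Use "enzyme" for an explicit EC, reaction or catalytic GO annotation, and "likely enzyme" for name, family or tentative evidence. Reserve "nonenzyme" for a recognized noncatalytic role with no catalytic evidence. Use "uncertain" when evidence is lacking or conflicts. Read some entries from each grade and repair any rule that misfires.

4. Restore the predictions and tabulate the count, mean probability and fraction flagged per grade. This is your central result. An excess of calls in the two enzyme grades suggests that labels contribute to the 9%. Calls on supported nonenzymes are probably real model errors, even when confident.

5. Change the sentence to "The model flagged 9% of proteins lacking enzyme annotation." Follow it with the rate for supported nonenzymes alone and pooled with uncertain proteins, because the supported set may be unusually easy.

State in the paper that these grades come from annotations without assays, and that family and GO assignments inferred from homology may share your classifier's mistakes.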